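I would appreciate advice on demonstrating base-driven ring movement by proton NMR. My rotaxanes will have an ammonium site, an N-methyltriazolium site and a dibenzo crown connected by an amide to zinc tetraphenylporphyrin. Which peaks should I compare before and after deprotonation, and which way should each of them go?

Expect the N-methyl to go downfield by roughly half a ppm. It goes upfield without the porphyrin, so the usual rule would make your working switch look broken.

Compare the triazolium C–H and its neighbouring CH₂, which both go downfield, and the CH₂ groups flanking the ammonium, which go upfield. They mainly sense charge and crown hydrogen bonding, and respond normally here, though this way of placing the ring still lacks an outside check. Then reprotonate. If all three agree and roughly return, accept that the ring shuttles.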